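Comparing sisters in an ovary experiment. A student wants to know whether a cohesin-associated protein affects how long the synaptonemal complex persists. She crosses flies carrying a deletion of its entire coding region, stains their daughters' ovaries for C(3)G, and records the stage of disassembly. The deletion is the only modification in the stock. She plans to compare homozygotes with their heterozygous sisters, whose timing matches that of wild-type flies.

Her comparison is sound. Heterozygotes can mislead when one allele's product is incorporated into a structure and then cleaved or degraded. For cohesin, this can produce about half the full defect, although laboratories disagree and anyone inducing such destruction should check heterozygotes with and without induction. A complete deletion, however, makes no protein to destroy. These sisters assemble the complex entirely from subunits that remain intact. She should use them as controls, confirm that the homozygotes assemble the complex, score about 30 ovarioles per genotype, and apply a Mann-Whitney test.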